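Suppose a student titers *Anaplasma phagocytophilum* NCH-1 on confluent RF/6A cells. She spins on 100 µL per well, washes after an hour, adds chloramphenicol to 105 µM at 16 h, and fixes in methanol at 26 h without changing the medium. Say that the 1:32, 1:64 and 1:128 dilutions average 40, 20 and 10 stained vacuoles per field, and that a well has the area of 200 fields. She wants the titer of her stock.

**1. What would be wrong with hastily scaling up her result because she fixed late?**

It would overstate the titer by making up for a loss that her wells have not suffered. That loss occurs in untreated cultures, where vacuoles start releasing bacteria at about 18 h. Original vacuoles empty, small secondary ones form nearby, and the count per cell at 26 h is about fourfold lower than with release blocked.

**2. Which detail shows that her counts can be taken at face value?**

Her wells contain 105 µM chloramphenicol from 16 h until fixation. The drug arrives before release starts, and it keeps vacuoles full and prevents reinfection through 26 h. Since vacuoles do not fuse, each one she sees is one vacuole-forming unit from the inoculum.

**3. What should she report?**

All three means are below 50 per field and halve with each dilution, so the ordinary calculation applies. Using the middle dilution gives 20 × 200 × 64 ÷ 0.1 mL. She should report about 2.6 × 10⁶ vacuole-forming units per mL.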